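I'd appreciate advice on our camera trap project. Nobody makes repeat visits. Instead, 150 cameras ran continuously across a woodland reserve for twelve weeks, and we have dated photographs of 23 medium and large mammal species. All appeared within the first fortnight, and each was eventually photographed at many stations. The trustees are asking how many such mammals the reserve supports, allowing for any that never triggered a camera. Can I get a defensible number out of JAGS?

Start your chains with very different numbers of unseen species included, and follow each chain's species total separately. Your cameras seem to have captured nearly everything, which is when this calculation is most likely to stall.

To set it up, treat cameras as sites and weeks as twelve repeat occasions. Add blank histories for hypothetical mammals and fit a multispecies occupancy model with an on/off inclusion indicator per species. The number switched on is N. Put Beta(0.001, 1) on the inclusion probability and normals with standard deviation around 2.25 on the logit community means, which restrains runaway upper bounds.

Next, use a preliminary run to simulate species' occupancy ψ and weekly detection p. The average of [1 − ψ(1 − (1 − p)^12)]^150 estimates the proportion never photographed.

If that is essentially zero, slow indicator mixing can leave R-hat for N above 1.5, or infinite, and lengthening the run is no assured remedy. One untested explanation is that an indicator can flip only while its species occupies no station, which is rare for an included species across so many stations. Your traces will show whether N moves. Test the hyperparameters separately, distrust an interval pinned at 23, and tell the trustees if sticking persists. Different samplers, priors or parameterizations might not share this behavior.

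If the proportion is instead beyond about 15–20%, convergence should come more easily, but the diffuse and often exaggerated total shows only that the list may be incomplete.

Then limit N to the known regional mammal pool, or keep adding blanks until fewer than 1% of draws reach the uppermost tenth between your smallest sampled N and the limit.

Finally, vary the priors and covariates, such as trail placement, because missing predictors can make N precise but low. Look at how much weight the fit puts on barely detectable species, as too much raises N and too little depresses it. Animals that almost never trigger cameras remain beyond any check.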